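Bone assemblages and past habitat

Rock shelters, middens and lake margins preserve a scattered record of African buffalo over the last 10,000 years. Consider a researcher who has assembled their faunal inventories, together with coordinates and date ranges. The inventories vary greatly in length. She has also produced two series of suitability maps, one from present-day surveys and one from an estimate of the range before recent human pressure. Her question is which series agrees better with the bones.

An inventory forms when animals die, their remains survive, and someone excavates and identifies them. Buffalo can be lost at any stage, which makes it tempting to discard short inventories as unreliable absences. Yet long inventories need not be spread evenly over the landscape. They can occur mainly in predicted-suitable areas, whether or not buffalo appears in them.

In that case, a richness filter takes away easy true negatives together with missed presences. Sensitivity and precision tend to increase, but specificity and AUC tend to decrease. The true skill statistic (TSS) decreases whenever specificity loses more than sensitivity gains. The filter is therefore best used to ask whether a model comparison is robust.

Begin by choosing each model's threshold from modern data. Assign every inventory to all time slices that its date range overlaps, and establish that the estimated former range is independent of these fossils.

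Before filtering, find the share of short and long inventories predicted suitable, treating presences and absences separately. A greater share among long inventories without buffalo means lower specificity after filtering. A greater share among those with buffalo means higher sensitivity. Do not skip this step, because the expected pattern rests on little evidence and its cause and size are unsettled. If richness is unrelated to suitability, specificity could improve.

Now score the complete collection, and repeat with the minimum raised by one species each round, to about five or ten. Stop when either class grows scarce, and give counts and prevalence for every round.

With a true positives, b false positives, c false negatives and d true negatives, the measures are:

- Sensitivity = a/(a+c)
- Specificity = d/(b+d)
- TSS = sensitivity + specificity − 1
- Precision = a/(a+b)
- Sørensen = 2a/(2a+b+c)
- F2 = 5a/(5a+b+4c)

The final three rise with prevalence alone, so compare models within rounds and then check that their order persists. Emphasise sensitivity, F2 and Sørensen, since no inventory proves absence. To expose overprediction, consult modern fit, fossil TSS and AUC, and the scores obtained by declaring every cell occupied.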